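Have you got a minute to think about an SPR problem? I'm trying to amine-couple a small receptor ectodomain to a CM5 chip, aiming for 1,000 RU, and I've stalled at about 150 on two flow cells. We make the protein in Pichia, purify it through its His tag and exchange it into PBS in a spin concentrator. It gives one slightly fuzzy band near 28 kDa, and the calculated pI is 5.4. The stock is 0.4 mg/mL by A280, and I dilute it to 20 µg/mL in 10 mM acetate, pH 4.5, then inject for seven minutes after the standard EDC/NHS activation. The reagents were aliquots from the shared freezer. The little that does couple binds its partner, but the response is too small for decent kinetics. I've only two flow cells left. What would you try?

My best bet is poor preconcentration, caused first by salt. Your twentyfold dilution brings in about 7 mM NaCl plus phosphate, which weakens attraction to the dextran and nudges the pH up. The protein may also be more acidic than calculated, since the fuzzy band suggests glycosylation and Pichia glycans can carry phosphate. Don't activate another flow cell until you've tested this.

1. Desalt some protein directly into 10 mM acetate at pH 5.0. This also removes residual imidazole or Tris and small amines from the medium, which can survive a spin exchange and interfere with coupling.
2. Check the concentration by BCA or against standards on a gel. Pichia pigment inflates A280, so you may be injecting less than you think.
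3. Scout on an unactivated cell at pH 5.0, 4.5, 4.0 and 3.8, using 30 to 50 µg/mL for two minutes and clearing with a short pulse of 50 mM NaOH. This doesn't use up the cell. Choose the highest pH that climbs quickly past 1,000 RU. Going below about 3.5 won't help because the dextran loses its charge.
4. Include your original mixture in the scouting. If it preconcentrates well, the shared EDC/NHS becomes the main suspect, since EDC hydrolyses readily. Use fresh reagents regardless, mixed immediately before injection.
5. Activate one cell for seven to ten minutes, then inject protein at 5 µL/min in pulses until you reach the target, and block with ethanolamine.

If nothing preconcentrates, trim the glycans with Endo H under native conditions and scout again, or switch to capture. I'd lightly biotinylate the protein and capture it on streptavidin, which you can couple to this chip and which works in ordinary running buffer. An anti-His antibody also works and orients the protein, though drift can complicate slow dissociation measurements.

Remember that you need a reference surface, so your two cells may amount to one attempt. Use the existing 150 RU surfaces to work out regeneration first.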